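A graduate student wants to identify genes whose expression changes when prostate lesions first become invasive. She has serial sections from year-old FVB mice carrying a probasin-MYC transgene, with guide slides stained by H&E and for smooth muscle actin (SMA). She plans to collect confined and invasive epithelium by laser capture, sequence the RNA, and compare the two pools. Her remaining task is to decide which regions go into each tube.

The natural first attempt is to fill the invasive tube with glands lacking SMA, favoring those with prominent nucleoli. Consider how those appearances develop.

Prostatic intraepithelial neoplasia (PIN) becomes cribriform, often losing its muscle while retaining basal cells. Buds then enter the stroma. Missing SMA therefore occurs on both sides of the transition. Meanwhile, atypia declines from PIN to microinvasion, so favoring large nucleoli selects against the cells she wants.

If precursors contribute a fraction f of the invasive tube's RNA, a gene measures fP + (1 − f)I, where P and I are its precursor and invasive levels. Subtracting P leaves (1 − f)(I − P). A half-precursor pool thus halves the difference.

Reducing f requires a feature that outlasts muscle. She should stain adjacent sections for keratin 5 or p63, checking benign glands as controls. Confined glands retaining basal cells are precursors. Infiltrating glands with none on two levels are unequivocal carcinoma. Small stromal buds get separate tubes as apparent microinvasion, with basal status recorded. Since f is unknown, she should first classify some regions with and without basal staining.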